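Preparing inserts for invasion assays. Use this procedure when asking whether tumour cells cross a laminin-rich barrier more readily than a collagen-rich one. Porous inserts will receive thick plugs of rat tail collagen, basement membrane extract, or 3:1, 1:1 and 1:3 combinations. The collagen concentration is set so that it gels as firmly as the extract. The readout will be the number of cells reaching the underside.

1. Reserve one extract lot for the whole assay, as lots differ.
2. Fix an allowable spread in plug stiffness in advance. "Not significantly different" does not mean matched.
3. Run all five plug recipes on a rheometer, since two equally firm gels can combine into a softer one. This happens with dilute oligomeric collagen at 50% and 75% Matrigel. Whether rat tail collagen follows suit is not established, so your own readings must decide.
4. For comparable readings, set three samples per recipe on the plate for 30 minutes at the plugs' gelling temperature. Take the storage modulus, G′, at 1% strain and 1 Hz.
5. Where a recipe falls short, try concentrated collagen to restore its final collagen content. Retest it, as this leaves the extract diluted and may not close the gap.
6. Seed cells once G′ lies within your spread, bearing in mind that fibril structure may still vary. If you keep an unmatched recipe, state that stiffness confounds its invasion count, so that nobody credits laminin alone.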